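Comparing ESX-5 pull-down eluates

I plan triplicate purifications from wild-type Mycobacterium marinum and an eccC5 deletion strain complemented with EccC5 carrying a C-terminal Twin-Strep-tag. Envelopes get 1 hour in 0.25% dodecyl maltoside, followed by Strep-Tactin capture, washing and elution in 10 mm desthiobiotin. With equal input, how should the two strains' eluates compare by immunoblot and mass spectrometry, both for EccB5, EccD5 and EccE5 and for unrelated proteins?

Tagged EccC5 should bring down EccB5, EccD5 and EccE5, because the four form a stable membrane complex that mild dodecyl maltoside treatment should preserve. Wild type has the same complex but no tag for capture.

That would fail if the tag prevented assembly. However, EccC5 joins the complex mainly through its N-terminal membrane helices and adjoining region, while this small tag sits at the far end of its cytosolic ATPase domains. Even a subtle effect on secretion would be unlikely to dislodge its partners, and the deletion leaves no untagged EccC5 to compete for them.

Expect, then, clear EccB5, EccD5 and EccE5 bands in all three tagged eluates, and little or nothing from wild type. Mass spectrometry should show all three strongly enriched alongside EccC5, with at most traces in the control. Unrelated proteins should mostly be low and similar between strains. Naturally biotinylated proteins, such as acyl-CoA carboxylase subunits, may be prominent because they bind Strep-Tactin directly, but they should appear about equally in both.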